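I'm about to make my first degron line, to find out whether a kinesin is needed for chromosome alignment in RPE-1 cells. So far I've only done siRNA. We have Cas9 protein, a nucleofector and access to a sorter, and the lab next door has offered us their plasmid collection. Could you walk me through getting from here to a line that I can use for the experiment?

I'd use dTAG, which needs no TIR1. Allow about three months.

1. Ask next door for an FKBP12(F36V)-HA cassette. Add GFP only to image the kinesin live, since extra bulk may impair it and mask the effect of depletion. Tag the end away from the motor, usually the C terminus.
2. Choose two guides cutting near the stop codon. Build a guide-resistant donor with 500 to 800 bp arms.
3. Nucleofect donor and Cas9 RNP made with fluorescent tracrRNA. A DNA-PK inhibitor for 24 hours improves knock-in.
4. Next day, sort single fluorescent cells into conditioned medium.
5. Confirm biallelic tagging by PCR, sequencing and blotting. Keep three clones with normal karyotype, localisation and untreated mitosis.
6. Test 100 to 500 nM dTAGV-1 over one to six hours, blotting for HA.
7. Film alignment with SiR-DNA in clones and parent, each with degrader or DMSO. Even small tags can interfere, so if DMSO clones align worse than the parent, move the tag.

If degradation is slow, try AID2 with OsTIR1(F74G).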